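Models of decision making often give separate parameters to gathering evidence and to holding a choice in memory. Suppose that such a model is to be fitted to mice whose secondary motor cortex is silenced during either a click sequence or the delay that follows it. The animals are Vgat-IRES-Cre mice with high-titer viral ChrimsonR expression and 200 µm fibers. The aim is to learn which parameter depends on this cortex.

The fit can separate the two processes only if silencing stays within its epoch. Here, 10 Hz pulses completely suppress neighboring neurons, while faster trains leave inhibition after the light ends. A fast train during the clicks could therefore impair memory, and the model could attribute that loss to evidence gathering. Each region needs its own lowest fully effective rate; the lateral superior colliculus, for instance, requires 20 Hz. Collect the cortical data at 10 Hz, with 2 ms pulses of 635 nm light at 2 mW at the patch cable tip.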